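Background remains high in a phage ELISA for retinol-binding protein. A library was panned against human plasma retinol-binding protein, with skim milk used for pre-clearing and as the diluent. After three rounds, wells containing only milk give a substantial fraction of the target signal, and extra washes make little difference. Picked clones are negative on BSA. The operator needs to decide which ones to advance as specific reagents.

Cow's milk contains β-lactoglobulin, which shares the target's lipocalin fold. Pre-clearing and panning in milk may leave clones that bind both equally well, and BSA cannot reveal them. The background alone does not prove this, so test purified β-lactoglobulin first. Titrate each clone against it and the target, using identical concentrations, assay orientation and fitting model, with the parent scaffold as a negative control. Calculate Kd(β-lactoglobulin)/Kd(target) and set aside clones scoring near one. If none discriminates adequately, switch blocker, counter-select on purified β-lactoglobulin and repeat the measurement.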